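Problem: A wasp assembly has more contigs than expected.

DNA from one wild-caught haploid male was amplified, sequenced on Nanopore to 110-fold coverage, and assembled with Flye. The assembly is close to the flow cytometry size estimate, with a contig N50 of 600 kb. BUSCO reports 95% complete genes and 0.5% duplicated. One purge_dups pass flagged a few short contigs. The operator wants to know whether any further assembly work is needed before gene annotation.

Reads from two divergent haplotypes create forks in an assembly graph, which duplicate loci and break contigs. When that happens in a heterozygous diploid and one purge is insufficient, it can help to discard the reads assigned to haplotigs and reassemble in rounds.

This specimen is haploid, so there is no second haplotype to remove. The assembly size and low duplication agree with that. The flagged contigs are more likely to be repeats or assembly artifacts, and discarding their reads could cost real sequence.

Finish the assembly in the usual way. Inspect the flagged contigs and retain them unless they are clearly redundant. Screen for contaminants, polish, and rerun BUSCO with the same settings. Map the reads back and examine the contig ends, where repeats or uneven coverage from amplification are the likely reasons for breaks. Then mask repeats and annotate, since this contiguity is adequate for most gene models. If a later project needs whole chromosomes, obtain longer unamplified reads or Hi-C data.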